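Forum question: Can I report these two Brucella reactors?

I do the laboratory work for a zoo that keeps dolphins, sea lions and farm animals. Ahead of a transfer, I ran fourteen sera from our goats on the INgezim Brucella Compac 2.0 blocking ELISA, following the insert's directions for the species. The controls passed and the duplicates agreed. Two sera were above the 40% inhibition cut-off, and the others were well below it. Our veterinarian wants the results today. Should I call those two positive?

Best answer: A hasty report dismissing these as false positives could let infected animals travel. This kit does overcall dolphin sera at livestock dilutions, probably because concentrated dolphin serum blocks the kit's antibody nonspecifically, so dolphins are provisionally tested at 1:20. Your samples are from goats, however, and the insert's dilution and cut-off were established for them. Diluting further could hide a real response. Report both as screening positives, hold the transfer, and have your veterinarian arrange the usual confirmation and any required notification.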